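A bacterial geneticist naturally assumes that empty selection plates mean the desired mutants are vanishingly rare. Yet Bacillus lacking its usual ammonium pathway does yield bypass mutants when given about five times more ammonium. Standard agar caters to the efficient route. A test fitted to the best performer can make a poorer one seem impossible.

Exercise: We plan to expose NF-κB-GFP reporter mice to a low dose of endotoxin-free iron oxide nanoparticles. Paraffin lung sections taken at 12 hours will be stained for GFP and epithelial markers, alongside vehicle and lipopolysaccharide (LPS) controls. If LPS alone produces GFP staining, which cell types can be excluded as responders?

Solution: This test, too, is proven only on its best performer, and lesser activity may never cross its threshold. LPS matches the native pathway, and a blank section matches an empty plate, inviting us to exclude real responders.

None can be excluded. Carbon nanoparticles can inflame lungs while leaving all cells unstained, probably through limited sensitivity, and iron oxide may do the same. Unlike the ammonium, our dose is part of the question, so keep it and measure differently. Purify macrophages and type II cells at the whole-lung transcriptional peak, using at least four independent preparations. Run qPCR for Cxcl1, Cxcl5, Tnf and Nfkbia, and identify responders by several reproducible increases over vehicle, regardless of staining.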